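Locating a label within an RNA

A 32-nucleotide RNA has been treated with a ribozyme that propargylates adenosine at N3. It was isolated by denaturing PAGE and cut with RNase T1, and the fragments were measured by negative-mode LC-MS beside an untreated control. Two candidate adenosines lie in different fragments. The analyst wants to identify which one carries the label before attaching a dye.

The search mass follows from everything the labelled fragment has experienced. Let its unmodified mass be M.

Propargylation first gives M + 38.016 Da, the crude product. It also makes C2 electrophilic, so water adds 18.011 Da and opens the ring, giving M + 56.027. During gel purification, this formamide loses 27.995 Da by deformylation, leaving an aminoimidazole at M + 28.032.

Removing z protons therefore gives:

m/z = (M + 28.032 − 1.0073z)/z.

Extract this ion for both candidates, and assign the label to the fragment whose shifted signal is absent from the control. Searching only +38 or +56 Da could miss the site, since propargyl conversion appears essentially complete. Methyl and allyl adducts convert only partly.

The pathway is inferred and its rate is unknown, so check all three masses and look for +38 Da in fresh crude RNA. No step consumes the alkyne, which a copper-catalysed biotin azide gel shift can confirm. Use mass detection for any nucleoside follow-up, as the product is easily overlooked at 260 nm.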